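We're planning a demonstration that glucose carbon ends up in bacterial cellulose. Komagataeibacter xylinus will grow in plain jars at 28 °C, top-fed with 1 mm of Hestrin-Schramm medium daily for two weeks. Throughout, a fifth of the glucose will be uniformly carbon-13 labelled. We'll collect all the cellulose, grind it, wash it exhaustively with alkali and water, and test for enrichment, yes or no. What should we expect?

Trapped labelled glucose could give a false positive, but your exhaustive washing removes it.

I also notice that you are adding liquid over a floating growth, which can submerge it and restart production above. Even 1 mm daily can turn these pellicles into a stack of separate sheets. Someone who needed a slab would anchor the first in mesh of about 1 mm aperture, fixed at the starting surface.

For that layering to matter, though, the answer must depend on the cellulose staying in one piece. Yours may well form several sheets, but all will be made from the same labelled supply and go into the same grinder.

Expect clear enrichment, far above the natural carbon-13 level of about 1%. Use the plain jars, feed as planned, and pool everything for the measurement.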